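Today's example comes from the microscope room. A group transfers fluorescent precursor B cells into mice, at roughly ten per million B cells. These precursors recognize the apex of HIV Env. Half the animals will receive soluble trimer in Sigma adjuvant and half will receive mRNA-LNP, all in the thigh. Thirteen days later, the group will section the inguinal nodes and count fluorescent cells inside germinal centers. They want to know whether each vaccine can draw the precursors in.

Notice that the protein is going into muscle. With precursors this rare, apex trimer in Sigma adjuvant can barely prime by that route, even though the same dose works intraperitoneally. You could photograph beautiful host germinal centers, find no donor cells, and wrongly call the protein inactive. Cutting more sections won't help if the cells were never recruited.

So, a day after transfer, combine 10 μg of trimer in 100 μL of PBS with 100 μL of adjuvant. Mix for at least 25 minutes, inject it all intraperitoneally, and section the spleen. Leave the mRNA in the thigh, with inguinal nodes as its readout, and keep thigh protein as an extra route control. Image at day 13, saving some tissue to check specificity by flow with antigen and epitope-knockout probes.

Why should route matter? Perhaps the trimer loses its shape in muscle, but that is untested. The evidence covers just one trimer and one adjuvant in mice, so try both routes with anything new. And remember that your pictures now compare two whole regimens.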